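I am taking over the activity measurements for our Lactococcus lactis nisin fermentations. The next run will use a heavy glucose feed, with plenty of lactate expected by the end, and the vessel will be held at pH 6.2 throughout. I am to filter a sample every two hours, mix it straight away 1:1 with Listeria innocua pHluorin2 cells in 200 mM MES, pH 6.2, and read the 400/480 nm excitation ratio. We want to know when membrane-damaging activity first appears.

The lactate makes me pause, because supernatant from a culture that has soured to about pH 4–4.5 can dim this sensor and take away both excitation peaks. The ratio is then no guide to membrane damage. But that requires low pH, and this vessel stays at 6.2. Even my last, most lactate-rich sample will arrive at the same pH as the assay buffer. There is nothing to neutralize, and the usual two readings will do.

For each time point, then, I need fresh filtrate, sensor cells, a control with uninoculated medium at the same pH, and a permeabilized control. I'll keep the incubation at 30 minutes throughout so that the samples are comparable. Then I'll collect emission at 520 nm and divide the signal excited at 400 nm by the one excited at 480 nm.

Leaky cells will show a lower ratio as their cytoplasm approaches the outside pH. I'll use the filtrates as they are, plot ratio against fermentation time, and report the first sample that falls clearly below the medium control.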